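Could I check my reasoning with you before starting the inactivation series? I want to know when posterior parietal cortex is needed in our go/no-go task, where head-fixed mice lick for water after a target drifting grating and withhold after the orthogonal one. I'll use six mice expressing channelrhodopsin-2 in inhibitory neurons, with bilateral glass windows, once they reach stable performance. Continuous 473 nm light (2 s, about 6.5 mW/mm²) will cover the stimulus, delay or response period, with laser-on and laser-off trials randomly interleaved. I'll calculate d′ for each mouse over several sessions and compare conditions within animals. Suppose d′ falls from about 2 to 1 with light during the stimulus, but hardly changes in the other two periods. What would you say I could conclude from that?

From the mouse's position, each trial brings a grating, a wait and a chance to lick, with no warning of whether the laser will come on. When it does, inhibitory neurons fire within milliseconds and nearby pyramidal cells fall largely silent. They recover soon after it ends, perhaps with a brief rebound, so interleaved trials should find the animal in much the same state of thirst and attention.

The tissue also absorbs the light, and the mouse may glimpse it. Two seconds at 6.5 mW/mm² should warm the cortex by roughly a degree at most, which is unlikely to halve discrimination. General distraction or discomfort should also disturb remembering or licking, yet the same light is harmless in those periods. Glare is the exception, since it would matter only while the grating is visible. It would have to obscure a very coarse orientation difference, however, and little blue light reaches the retina through brain tissue. With ordinary shielding around the windows this is unlikely, and the same illumination in opsin-negative mice would confirm it.

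Neurons beside the illuminated patch experience some inhibition too, potentially out to roughly a millimetre. Because visual areas border mouse parietal cortex, this limits the anatomical precision of the claim. It matters most if the light reaches the part of V1 representing the grating, so the spot should be confined to the mapped target and its margins reported.

The supported conclusion is that activity in the silenced posterior parietal region is needed for normal performance while the stimulus is present, with little detectable requirement during the delay or response. The impairment is partial, since a d′ of 1 remains above chance. The pattern fits a role in processing the stimulus or converting it into a decision, without distinguishing those roles, and suggests that other circuits can then hold and execute the choice.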